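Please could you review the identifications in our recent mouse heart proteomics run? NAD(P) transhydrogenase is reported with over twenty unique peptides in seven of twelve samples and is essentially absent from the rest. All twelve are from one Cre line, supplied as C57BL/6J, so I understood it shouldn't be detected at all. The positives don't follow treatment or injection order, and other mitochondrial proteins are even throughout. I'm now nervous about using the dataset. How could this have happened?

Most likely the identifications are right and your Cre line isn't pure C57BL/6J. I haven't seen the spectra, but over twenty unique peptides is very unlikely to be a false match, and the dataset is probably usable.

B6J mice carry a deletion of Nnt exons 7 to 11 and lack the full-length protein, whereas B6N and most other strains have the intact gene. Cre lines are often made on, or crossed through, another background and still labelled B6J. If both alleles are segregating, you get just this pattern of presence and absence with other mitochondrial proteins unchanged. Carryover should follow injection order, and uneven extraction would affect those other proteins too.

I'd check it in this order:

- Genotype all twelve from leftover tissue or ear clips, using a PCR that distinguishes intact and deleted Nnt. The seven positives should have at least one intact allele, and the five negatives should be homozygous for the deletion.
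- Meanwhile, compare NNT status with litter and parentage, including any floxed partner line.
- Confirm that the peptides have their own fragment spectra, rather than being transferred by match between runs. Peptides encoded by exons 7 to 11 directly support an intact allele.
- If genotype and protein disagree, look for swapped samples or mislabelled animals.

For the analysis, keep all twelve, add Nnt status as a covariate, and compare treatment effects with and without it. It helps that status doesn't follow treatment. If no DNA is available, NNT detection is a reasonable substitute. Don't impute the missing NNT values, and be most cautious with redox findings, since NNT supplies mitochondrial NADPH and twelve animals give little power to test an interaction with treatment.

Before the next cohort, run a strain and substrain SNP panel on the breeders, because other variants may be segregating too. Then backcross to your chosen substrain or use littermates matched for Nnt, and report the background as you found it.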